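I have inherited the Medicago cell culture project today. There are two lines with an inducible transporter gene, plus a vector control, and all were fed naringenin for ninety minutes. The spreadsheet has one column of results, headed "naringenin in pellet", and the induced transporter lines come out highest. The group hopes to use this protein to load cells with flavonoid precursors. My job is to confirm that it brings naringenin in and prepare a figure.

What catches my eye is that single column, because naringenin is a phenolic and plant cells readily glycosylate it. Most of what entered these cells may be missing from the spreadsheet. An exporter could cut that hidden stock sharply and still leave more free naringenin in the pellet. Evidence for such reversals is narrow, and their cause is unproven, so I must check our own cultures. For now, I can report the readings but no direction.

I will start by comparing fed and unfed controls by LC-MS, looking for native background and new derivatives, including isomers heavier by 162.053 Da for each hexose. Should hardly any appear, I can simply follow the parent in pellet and medium.

Next I need a fresh feeding, with equal densities and the same inducer treatment throughout. I will filter each culture, freeze both fractions immediately and extract the cells with acidified methanol. Then I will quantify naringenin and its conjugates on both sides, using a glucoside standard such as prunin for the glycosides.

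The decisive part is the bookkeeping. All forms in the cells, in moles per incubation, make C, and all forms in the medium make M. I want C/(C + M) for each line. I also want (C + M)/amount fed, since one line losing more material could fool me.

If the transporter lines retain more and deplete the medium, I have support for import. If they retain less and enrich the medium, the evidence favours export and our loading plan needs rethinking. If only the balance of free and conjugated forms moves, I will suspect altered metabolism or compartmentation.

As checks, I can look for an internal protein pool, suggested by poorer enrichment than H⁺-ATPase in plasma membranes relative to microsomes, and profile silenced roots if available. Roots lacking an exporter should secrete less and store more conjugates. Naming the transported form must wait for a cell-free assay.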